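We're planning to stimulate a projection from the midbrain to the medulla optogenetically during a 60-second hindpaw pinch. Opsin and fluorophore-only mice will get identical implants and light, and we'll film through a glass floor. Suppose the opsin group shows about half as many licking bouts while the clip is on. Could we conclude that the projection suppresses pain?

Reviewers tend to raise tissue heating first, but identical illumination in the controls answers that.

My hesitation is over inferring less of a state from less of one of its signs. When signs exclude each other from moment to moment, losing one may simply mean that the animal has switched to a more urgent one.

A mouse reacting strongly to a clip shakes its paw, and probably has less opportunity to lick as a result. Your halved count would therefore fit a projection that intensifies pain as well as one that suppresses it, and you could publish its function backward.

You can draw the conclusion only after examining shaking. Time it as a main outcome along with licking, and keep scoring for five minutes after the clip is removed. Increased shaking, followed by licking that persists after controls have settled, indicates a heightened response. Claim suppression if licking falls without shaking, jumping or escape attempts replacing it, and movement under stimulation is intact.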